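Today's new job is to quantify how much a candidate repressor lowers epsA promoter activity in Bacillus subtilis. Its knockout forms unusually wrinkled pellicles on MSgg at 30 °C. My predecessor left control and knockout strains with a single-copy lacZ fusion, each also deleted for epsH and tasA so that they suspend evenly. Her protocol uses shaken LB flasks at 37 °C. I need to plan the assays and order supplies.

The wrinkles belong to cells that make matrix, so my effect size must come from such cells too. Sharing deletions only cancels their influence if they do not interact with the repressor knockout. Otherwise a regulator that does almost nothing can appear to repress about twofold, quite reproducibly.

First, I will build control and knockout reporters with epsH and tasA intact. I will grow them on standing MSgg at 30 °C, because shaken LB could hide an effect. I will harvest pellicle and liquid together, disperse them, and read OD600 from the suspension I assay. Persistent clumps will call for a total protein check, since undercounted biomass inflates activity.

I will report knockout divided by control, its confidence interval and the absolute difference. The inherited pair will run alongside, and I will examine the interaction term of a two-way ANOVA on log activity. Each convenience deletion needs its own check before I rely on it. The evidence for this problem comes from another species, so my ratios may agree. If they differ, I will verify strains and normalisation and use the intact value.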